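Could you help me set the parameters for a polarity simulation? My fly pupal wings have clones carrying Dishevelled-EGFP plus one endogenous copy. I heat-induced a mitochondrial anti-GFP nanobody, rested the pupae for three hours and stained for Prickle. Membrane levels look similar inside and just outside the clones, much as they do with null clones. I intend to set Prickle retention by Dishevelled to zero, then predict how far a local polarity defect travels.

A zero could delete the very coupling that carries a defect between cells. Prickle can be back on membranes within an hour, and your comparison cells may have released it too. The nulls may agree only because they had time to adapt. Collect these data before fitting.

First, capture the early response. Raise leaky stocks at 18°C and shock at 38°C for 90 to 120 minutes, never longer, as that kills pupae. Fix straight away, confirm that junctional Dishevelled has cleared, and continue hourly. Recovery timing depends on the tool, so measure yours. Quantify asymmetry too, because returned Prickle can be patchy and unpolarized.

Second, measure the range. Using one circle size and avoiding membranes, record cytoplasmic Prickle in each cell outward from the clone. Average per wing, keeping proximal and distal profiles apart, and normalize where they reach baseline. Expect distal spread into cells without the fusion. That would support a relay in which Dishevelled retains Prickle across the junction and freed Prickle destabilizes Dishevelled in its own cell.

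Third, don't model the treatment as a simple dose reduction. Trapping the fusion can disrupt complexes while endogenous protein remains at normal levels. Stain for that pool, and compare zero, one and two endogenous copies. Dominance is established only with one copy, and its mechanism is uncertain.

Fourth, obtain stability estimates from photobleaching, using prebleach intensity × (1 − normalized recovery plateau) as the stable amount. Include Frizzled and Flamingo, which need not respond together.

Fifth, run heat-only, nanobody-without-target and uninduced controls. Make sure partner totals, E-cadherin and the cytoskeleton hold steady, and repeat with protease-cleavable Dishevelled.

Then fit retention to the earliest samples, recovery to the hourly series, and coupling between cells to the directional profiles.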